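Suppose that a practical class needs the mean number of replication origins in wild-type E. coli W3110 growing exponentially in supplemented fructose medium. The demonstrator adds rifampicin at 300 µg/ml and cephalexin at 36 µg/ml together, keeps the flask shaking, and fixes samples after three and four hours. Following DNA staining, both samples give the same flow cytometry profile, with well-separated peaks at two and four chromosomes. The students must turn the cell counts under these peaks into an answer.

Before equating chromosomes with origins, ask what stopped initiation. Overcounting is a concern with chloramphenicol, which blocks translation quickly but can let origins keep firing while still producing clean peaks. Reports of that effect are mixed, so anyone using chloramphenicol should check it against rifampicin in a split culture.

This flask received rifampicin, and the ordinary reading applies. Cephalexin prevented division, and the unchanging, separate peaks show that the forks finished. The strain is wild type, so there is no reason to expect the failure of rifampicin that hyperactive or strongly overproduced DnaA can cause.

Divide the number of cells in each peak by the total to obtain f(n), the fraction with n chromosomes. Then calculate Σ n·f(n), which here is 2·f(2) + 4·f(4). Equal numbers in the two peaks, for example, would mean three origins per cell.

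Report the result as origins per cell at drug addition, measured by rifampicin and cephalexin runout. Although rifampicin is not proven to act instantly, it is the standard reference, and the class needs no correction or further experiment.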